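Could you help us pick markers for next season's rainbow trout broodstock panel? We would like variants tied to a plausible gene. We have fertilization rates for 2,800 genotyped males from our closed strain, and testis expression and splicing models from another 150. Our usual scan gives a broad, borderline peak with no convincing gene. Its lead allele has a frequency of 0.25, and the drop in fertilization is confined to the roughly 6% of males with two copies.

I would redo the gene mapping before choosing markers. Your locus appears recessive, and at that frequency an additive scan keeps only about 40% of its chi-square signal.

First, repeat the relationship-adjusted mixed model using 1/0/0 and 0/0/1 codings, with minor allele and tested homozygote frequencies above 0.5%. Build one file containing each variant's more significant result, with signs reversed for 1/0/0.

If the peak rises, use that whole file for S-PrediXcan and coloc.abf, covering expression and splicing. Your existing dosage models will serve, because carriers can show an intermediate RNA change while fertilizing normally.

At peaks with P < 5×10⁻⁸, shortlist genes that pass Bonferroni correction and have PP.H4 above 0.8. Correct genes and intron clusters separately. These gene P values have not been shown to be calibrated, so check for inflation elsewhere in the genome.

Finally, put the best colocalized variant on the panel if conditioning on it removes the peak and genotype plots confirm the direction. It may only tag the causal haplotype, so include nearby markers too. You can then avoid pairing carriers.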